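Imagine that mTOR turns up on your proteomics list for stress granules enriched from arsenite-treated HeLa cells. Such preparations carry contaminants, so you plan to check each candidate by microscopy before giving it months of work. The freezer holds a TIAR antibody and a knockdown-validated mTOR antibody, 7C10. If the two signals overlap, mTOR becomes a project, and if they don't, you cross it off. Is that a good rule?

That rule could make you discard the hit for the wrong reason. In these cells, under this stress, 7C10 gives you late endosomes and lysosomes, usually bunched beside the nucleus. Another mTOR antibody gives you stress granules, lying outside those bunches. And don't take comfort from the validation. Losing a signal after knockdown tells you about that signal, and nothing about protein the antibody never showed.

So choose your reagents by compartment. For the granules, you want an antibody already reported to stain mTOR there, because just any second antibody may not. A likely option is sc-1549-R from Santa Cruz. Keep 7C10 for lysosomes. Both come from rabbit, so put them on separate sister coverslips, stressed and fixed the same way, with TIAR and LAMP1 stained on each.

Now, your project would rest on the granule signal, which could still be a cross-reaction with some other granule protein. That makes an mTOR knockdown a sensible control for this antibody. Leave mTOR on the list while you do the paired staining, and pursue it if granule staining appears and falls with knockdown.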